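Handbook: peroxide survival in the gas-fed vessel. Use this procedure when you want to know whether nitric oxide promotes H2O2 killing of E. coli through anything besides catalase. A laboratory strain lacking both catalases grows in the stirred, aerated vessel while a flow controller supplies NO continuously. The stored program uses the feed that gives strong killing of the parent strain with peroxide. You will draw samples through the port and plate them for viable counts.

1. Find an H2O2 dose that halts the mutant's growth but leaves its viable count steady. Additional killing will then be easy to see.

2. Plan runs with no NO, the stored feed and a tenth of that NO dose. This step matters most. With single additions of the donor DEA NONOate, 0.06 mM sensitizes catalase-deficient cells to 0.2–0.75 mM H2O2, while 0.6 mM, the better dose for wild type, does not. The reason is unresolved. It isn't established that continuous delivery behaves the same way, so you need the comparison in this vessel before trusting a negative result from the stored program.

3. Run each NO level without peroxide too, so that you can account for any killing by NO itself.

4. Match pH and aeration between runs, because NO exposure depends on pH and gas loss. Settle the feed by titrating on survival, since the donor concentrations above are not controller settings.

5. Divide each treated count by its starting count, then multiply the NO-only fraction by the peroxide-only fraction. This gives the survival expected from independent action. Score sensitization only when the combination falls below that product by more than the variation between replicate runs.

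6. If the low feed sensitizes, repeat it with fre deleted from the mutant. The known second pathway runs through blocked respiration and the flavin reductase Fre, so the effect should nearly vanish if that pathway is responsible.

7. Choose the working feed. If neither level sensitizes, explore more NO levels, peroxide doses and sampling times before recording that none was detectable, and do not take that as proof that catalase is the sole target. If the stored feed sensitizes, retain it. If only the reduced feed does, the stored one gave a false negative, so save the reduced feed as the mutant's program.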